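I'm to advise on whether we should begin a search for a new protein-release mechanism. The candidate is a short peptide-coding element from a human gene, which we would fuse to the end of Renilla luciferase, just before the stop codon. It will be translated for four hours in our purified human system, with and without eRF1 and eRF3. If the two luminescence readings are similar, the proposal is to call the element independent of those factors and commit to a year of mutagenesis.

A quick verdict from matching readings could credit the element with something ordinary luciferase does too. In this type of system, hours of incubation without release factors cost only a little activity. The defect shows as a share of the product in slower, RNase-resistant bands. Before claiming independence, I must show that omission impairs termination at an ordinary stop codon in the same mixture. Outcomes aren't consistent across labs, so that control has to be ours.

First, I'll make N-terminally tagged versions of the fusion and of plain luciferase, with the same stop codon and downstream region. Swapping stop codons won't avoid the issue, as all three give a shift. I'll find the next in-frame stop and the end of the RNA, predict the added mass at 0.11 kDa per codon, and select a gel to suit.

Second, I'll translate both templates from one master mix at our standard time and magnesium concentration. Each gets a complete reaction, one without release factors, and one without eEF2 for the floor.

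Third, I'll take a light reading and a blot sample from every tube. I'll scan whole lanes and scale up weak ones so that I don't mistake a faint shift for none. Normal-sized product alone can't establish independence, because plain luciferase still yields some.

Fourth, I'll incubate a portion with RNase A at 0.1 μg/μl for 15 minutes at 32 °C, then compare it with an untreated portion at neutral pH. Upper bands that go away are peptidyl-tRNA, and those that remain suggest extension.

If plain luciferase neither dims nor shifts, I'll hold the project, measure peptide release, and probe each cell-derived component for both factors, loading one reaction's worth beside standards at 1/50 of the working dose. If it dims sharply, I'll compare the constructs by activity, and if it only shifts, by their bands. I'll recommend the mutagenesis only if the fusion escapes a defect that the plain reporter clearly shows.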